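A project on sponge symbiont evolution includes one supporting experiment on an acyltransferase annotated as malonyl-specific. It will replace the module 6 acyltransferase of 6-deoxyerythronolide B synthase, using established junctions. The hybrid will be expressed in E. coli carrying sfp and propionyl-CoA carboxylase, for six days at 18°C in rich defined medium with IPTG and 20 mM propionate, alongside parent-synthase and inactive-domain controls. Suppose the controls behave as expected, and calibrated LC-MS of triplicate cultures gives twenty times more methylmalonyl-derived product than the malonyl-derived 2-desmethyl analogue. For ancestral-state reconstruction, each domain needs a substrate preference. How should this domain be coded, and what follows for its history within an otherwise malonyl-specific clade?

We have a reliable product ratio of twenty to one. Calibration and triplicates make detector response or noise poor explanations, and the inactive-domain control argues against another acyltransferase doing the loading. So the transplanted domain can accept methylmalonyl-CoA. To call that a preference, we also need the two substrates to have been comparably available and their products processed comparably well.

Availability is the weak point. E. coli keeps malonyl-CoA low, with fatty acid synthesis continually consuming it. Meanwhile, we have supplied 20 mM propionate and a carboxylase specifically to make methylmalonyl-CoA, which has few other outlets and can accumulate over six days. For competing substrates, the incorporation ratio is roughly the ratio of specificity constants multiplied by the ratio of concentrations. The rest of module 6 and the thioesterase also evolved to handle the methylated intermediate, so they may add a bias in the same direction, even with sound junctions.

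Suppose, purely for illustration, that methylmalonyl-CoA is in fiftyfold excess and downstream processing favours its product twofold. A domain preferring malonyl-CoA fivefold would then give exactly our result. We have measured neither factor, and the controls cannot supply them, because the parent strongly selects methylmalonyl-CoA and the inactive domain selects nothing. A true switch remains possible, but the annotation and the surrounding clade both point toward a malonyl-preferring enzyme with some tolerance.

Coding this domain as methylmalonyl-specific would therefore carry a serious risk of turning the host's precursor supply into an evolutionary event. We should code its preference as unknown, note that it accepts methylmalonyl-CoA in this hybrid, and infer no specificity switch from this experiment. The clade's ancestor will most likely still reconstruct as malonyl-specific. If we later want to claim a change on this branch, we first need a direct competition assay with purified domain and equal concentrations of both substrates.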